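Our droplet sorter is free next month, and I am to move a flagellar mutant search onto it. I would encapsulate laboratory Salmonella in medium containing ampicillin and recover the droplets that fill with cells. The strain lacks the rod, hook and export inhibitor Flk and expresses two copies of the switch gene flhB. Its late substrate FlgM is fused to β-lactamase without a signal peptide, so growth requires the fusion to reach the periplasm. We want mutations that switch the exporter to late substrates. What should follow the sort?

A full droplet will tell me that cells resisted ampicillin, but nothing about how the enzyme got out. On agar, this Salmonella selection yields both flagellar pore mutants and secY mutants, the latter very likely using the general Sec pathway. They can be about half of colonies picked by size. That figure needn't hold in droplets, but I am rewarding the same resistance, and a tighter growth gate cannot identify an export route.

I therefore need living clones before anyone extracts pooled DNA. I'll sort independent cultures separately, purify the hits, and delete the pore gene fliP in a copy of each. Then I'll compare each pair in ampicillin.

Clones that still grow get filed as nonflagellar, with sequencing of secY and of the reporter's upstream junction, where a deletion could add a signal peptide.

For clones that stop growing, I must look beyond switch regulators, because the pore mutants from plates carry changes in fliP, fliQ or fliR. I'll map and sequence these clones, taking flhBAE and fliE–fliR first.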